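A treatment chosen for one transformation may perform others, leaving relatives of the desired molecule in the sample.

When transfer RNA is digested for mass spectrometry, certain modified uridines emerge partly as a heavier product, probably made during cleavage. Anyone who counts only the expected nucleoside underestimates them, although the digestion looks complete.

When a protein's cysteine is blocked, long incubation with a cysteine-directed dye labels amines instead. The protein glows and can even respond in a binding assay, so the wrong molecule is accepted as the right one.

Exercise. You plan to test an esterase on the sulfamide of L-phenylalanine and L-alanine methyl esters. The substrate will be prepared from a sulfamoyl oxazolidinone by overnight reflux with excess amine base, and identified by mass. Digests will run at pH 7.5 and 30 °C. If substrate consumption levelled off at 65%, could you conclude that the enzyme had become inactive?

Solution. The substrate has had a long, harsh preparation, which may have made variants of it. The reflux matches the prolonged dye incubation, and the α-carbons match the amines. Inverted substrate might resist digestion, making a healthy enzyme look dead. Unlike the altered uridines, it would weigh exactly the same.

The conclusion is therefore unsafe. Published oxazolidinone conditions can give diastereomers from aspartate and glutamate, probably through deprotonation, and this pair needs testing. Look for doubled carbon signals, allowing that the second set may rival the first, and quantify by HPLC. Prepare comparison substrate through the sulfamoyl chloride, made with 3.3 equivalents of sulfuryl chloride and no base. Start its coupling on ice, adding triethylamine last, and stop after 30 minutes at room temperature. Verify its diastereomer ratio before repeating the digest.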